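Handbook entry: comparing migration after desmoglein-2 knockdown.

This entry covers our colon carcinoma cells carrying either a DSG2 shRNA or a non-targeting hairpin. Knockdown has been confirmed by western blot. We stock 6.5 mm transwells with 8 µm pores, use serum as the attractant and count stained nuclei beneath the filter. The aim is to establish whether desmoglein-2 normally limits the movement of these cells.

Controls must be joined to their neighbours before they meet attractant. If loaded sparsely or directly over serum, they can behave like knockdown cells and conceal an effect.

1. Wash detached cells into medium lacking serum, insulin and IGF1, because these can suppress junction formation.
2. Add 40,000 cells in 150 µL per insert, so that neighbours touch.
3. Leave for 12 hours over 600 µL of serum-free medium. This is the essential step, because it lets contacts broken by trypsin recover during starvation.
4. Fix spare inserts. Check controls for desmoglein-2 at cell borders, and inspect the undersides for early crossing. Without junctions, a negative result is uninformative.
5. Gently move the remaining inserts into 10% serum, keeping the top serum-free. This starts the gradient with the layer intact.
6. Fix both groups at one time between 10 and 24 hours. Divide knockdown by control counts within each run to allow for daily variation.

The evidence comes from NECTIN1 in melanoma, so first pilot density and settling time for healthy, connected colon cells.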